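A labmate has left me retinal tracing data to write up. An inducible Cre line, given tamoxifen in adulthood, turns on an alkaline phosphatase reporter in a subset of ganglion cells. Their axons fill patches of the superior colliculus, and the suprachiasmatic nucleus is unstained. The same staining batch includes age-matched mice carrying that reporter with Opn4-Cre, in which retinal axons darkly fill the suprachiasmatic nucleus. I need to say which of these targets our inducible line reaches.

The usual approach is to read an unstained target as lacking tagged inputs, which fails when the reporter cannot display those particular neurons. That possibility would call for a positive control and a repeat induction with a different reporter. However, the Opn4-Cre sections show this very reporter filling the retinal axons I want to exclude, so the usual reading holds without further breeding. I'll score both targets through serial sections, follow the stained fibers from the optic tract, and report a collicular projection with no detectable suprachiasmatic input.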